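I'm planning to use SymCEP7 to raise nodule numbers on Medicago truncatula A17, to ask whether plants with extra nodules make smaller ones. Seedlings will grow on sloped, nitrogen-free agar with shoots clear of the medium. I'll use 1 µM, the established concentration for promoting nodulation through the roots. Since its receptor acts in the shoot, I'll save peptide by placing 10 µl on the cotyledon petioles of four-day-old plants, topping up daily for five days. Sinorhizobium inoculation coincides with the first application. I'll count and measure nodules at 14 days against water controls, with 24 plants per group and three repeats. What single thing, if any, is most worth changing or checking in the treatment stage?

The experiment can address nodule size only if treatment first raises nodule number. Petiole application is reasonable because CEP peptides promote nodulation through CRA2 in the shoot. Water controls account for wetting and handling, and keeping shoots clear of the agar limits transfer to the roots, where CEPs can inhibit lateral root growth. The peptide also contains nitrogen, but each drop supplies only 10 pmol of peptide, so the whole course provides roughly a nanomole of nitrogen, far too little to suppress nodulation. Daily replacement limits losses from degradation and covers the period when the first nodules are initiated.

The concentration is less secure. The established 1 µM applies to roots, from which peptide must enter the xylem and survive transport and dilution before reaching the shoot receptor. Petiole application bypasses that journey, and each drop concentrates as it dries. If just 1% of one drop entered 10 µl of tissue water, the local concentration would be 10 nM, already substantial for a peptide hormone. That uptake figure is only illustrative, and the cuticle could admit much less, but it shows why the two routes cannot be assumed equivalent.

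Excess would be harmless if the response simply reached a plateau. However, strong, repeated stimulation can desensitize receptors or engage feedback, so promotion may weaken at high doses. CEP signalling also influences growth and resource allocation, so an unnecessarily high dose could affect nodule size independently of number. Whether either happens at 1 µM is uncertain, but three repeats at that dose would not distinguish too much peptide from too little.

The main avoidable risk is carrying the root dose over to the shoot and obtaining no extra nodules. Before the main experiment, run one petiole dose series against water, from about 1 pM to 1 µM on the planned schedule, and adopt the lowest concentration that clearly raises nodule number.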